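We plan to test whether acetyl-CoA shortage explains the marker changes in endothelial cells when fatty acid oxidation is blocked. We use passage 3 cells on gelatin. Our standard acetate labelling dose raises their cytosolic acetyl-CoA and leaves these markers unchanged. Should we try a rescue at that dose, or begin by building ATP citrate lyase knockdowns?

Rescues can mislead when the supplement produces the defect it is supposed to reverse. In mouse airway cultures, 5 mM acetate or citrate can itself block differentiation, possibly by feedback on oxidation, and so hide a real shortage. Labs' results are mixed, so anyone using those cells should check the supplement alone and separately test verified depletion.

That masking requires the supplement to disturb the readout. Your dose leaves the markers alone and reaches the relevant pool, and endothelium is a setting where acetate can compensate for lost oxidation.

Go with the rescue. Add your standard dose together with the inhibitor, use your normal controls, and read marker recovery as support for a shortage.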